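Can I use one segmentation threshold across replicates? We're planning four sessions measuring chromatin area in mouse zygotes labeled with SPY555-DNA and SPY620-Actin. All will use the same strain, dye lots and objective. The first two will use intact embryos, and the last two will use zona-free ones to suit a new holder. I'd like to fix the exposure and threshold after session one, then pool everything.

Best answer: Your replicates change preparation halfway through, while your measurement stays tied to an absolute brightness. Whenever sample handling alters labeling, a fixed cutoff draws different boundaries around objects of the same size. Brighter objects seem larger because more of their blurred edge clears the cutoff.

For you, the change is loss of the zona pellucida. Sessions three and four are likely to give inflated areas, and perhaps saturated images. Pooling would pass off a staining difference as biological variation.

Although these dyes are small and the zona is porous, taking it off with acid Tyrode's reportedly makes zygote labeling much stronger. Support is qualitative and the mechanism unknown, so there's no conversion factor to use.

The cleanest solution is to remove the zona in all four sessions. Retrieve embryos from the acid as soon as it dissolves, wash immediately in KSOM, and stain for 1.5 hours. Establish your exposure and threshold on that preparation.

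If you must use both, pilot both first. Set any shared exposure on the brighter group, with room for condensed chromosomes, and confirm that the dimmer group is usable. Otherwise use separate settings. Either way, validate the threshold for each preparation and analyse them separately.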